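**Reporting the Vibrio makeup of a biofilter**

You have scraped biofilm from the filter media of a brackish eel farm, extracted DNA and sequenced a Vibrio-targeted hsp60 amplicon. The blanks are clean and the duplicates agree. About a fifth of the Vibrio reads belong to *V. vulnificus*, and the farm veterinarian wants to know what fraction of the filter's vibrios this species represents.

Vibrio species yield unequal numbers of hsp60 reads per cell, and *V. vulnificus* and *V. cholerae* tend to come out high. Both carry the gene on each of their two chromosomes, which may contribute alongside primer affinity. Tell the veterinarian that a fifth is probably an overestimate, by roughly twofold. Evidence for that size is limited, and other protocols could alter or reverse the bias, so do not simply halve it. To check, run counted cells of your main species together through extraction and sequencing, then divide each read share by its known cell share.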